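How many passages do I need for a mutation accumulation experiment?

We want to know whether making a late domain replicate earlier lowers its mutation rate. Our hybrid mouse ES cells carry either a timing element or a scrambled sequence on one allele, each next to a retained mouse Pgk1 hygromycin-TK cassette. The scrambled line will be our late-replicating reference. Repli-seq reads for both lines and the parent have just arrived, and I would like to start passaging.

Before counting passages, find out whether your reference is still late. Mouse Pgk1 driving that cassette can itself advance replication, shrinking the contrast on which your power calculation depends.

Using biological replicates, compute allelic log2(early/late) in 50-kb bins. Subtract the untouched homolog from the targeted allele, then subtract the parent's equivalent difference. Check individual bins and the whole domain. An advance in the scrambled line points toward the marker.

Ahead of months of culture, I would excise the cassette or rebuild with sequence-verified human PGK. Unlike the mouse promoter, it rarely disturbs timing, as long as its transcript stays short, terminates and does not run into a long gene.

The head-to-head evidence covers only one locus, so make a cassette-only line at yours and confirm by multi-fraction Repli-seq that it stays within replicate noise. Check control and element lines for readthrough with allele-specific nascent RNA sequencing, and remove the marker if the element raises transcription. Then choose the passage number using the timing contrast you actually have.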